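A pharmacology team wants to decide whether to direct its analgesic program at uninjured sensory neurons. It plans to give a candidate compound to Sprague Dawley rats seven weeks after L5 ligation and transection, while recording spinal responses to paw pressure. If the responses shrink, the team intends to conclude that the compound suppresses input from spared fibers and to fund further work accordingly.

That funding decision depends on which fibers supply the response. In these rats, severed L5 axons detour around the ligature, conduct from the sciatic nerve within two weeks, and reach the paw in three to four. A drug effect at seven weeks could therefore involve regenerated input, spared input or both.

Just before recording, free the stump and all regrowth and sever them at the original injury, which eliminates evoked L5 responses. Then take the baseline and give the compound. Base the decision about spared input on these preparations.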